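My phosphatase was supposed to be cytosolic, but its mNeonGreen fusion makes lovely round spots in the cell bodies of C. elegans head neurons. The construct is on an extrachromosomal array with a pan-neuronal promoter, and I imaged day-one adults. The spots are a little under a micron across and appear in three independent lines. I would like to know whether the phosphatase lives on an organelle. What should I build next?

Most people would first inject less DNA or tag the opposite end. Either can keep false spots, because mNeonGreen itself forms largely immobile foci in these cell bodies, despite being monomeric in vitro. Even single-copy expression leaves weak ones.

Instead, build an mNeonGreen-only line matched for promoter, expression, neurons and age. Also compare mNeonGreen and monomeric EYFP (A206K) fusions at similar single-copy levels, since free mEYFP stays diffuse even when overexpressed. Claim an organelle only if spots survive that swap, are absent from the matching tag-only control, and overlap its marker.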